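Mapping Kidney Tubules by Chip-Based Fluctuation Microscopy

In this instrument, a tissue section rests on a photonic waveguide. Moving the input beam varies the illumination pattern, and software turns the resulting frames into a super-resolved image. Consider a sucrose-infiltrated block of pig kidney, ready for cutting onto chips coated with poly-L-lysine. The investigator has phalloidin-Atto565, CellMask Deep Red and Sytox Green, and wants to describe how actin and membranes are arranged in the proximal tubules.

Prepare two chips, one for actin and one for membranes. A single staining cocktail seems more economical, but phalloidin combined with CellMask leaves dense, bright spots of actin label on the waveguide. The evanescent field is strongest at that surface and extends only about 150 nm, so the deposits feature prominently in the frames used for reconstruction. Changing the conjugate will not help. Both Atto565 and Atto647N are affected, whereas phalloidin without membrane dye does not produce the spots.

1. Collect adjacent sections on separate chips, and keep their liquids apart throughout.
2. Wash three times for 10 minutes in PBS at 37 °C to remove sucrose-methylcellulose, which masks binding sites. Adjust this wash first if labeling varies. Some preparations work with 20 minutes at 0 °C.
3. Apply phalloidin at about 1:100 to one chip and CellMask at 1:2,000 to the other, each in PBS for 15 minutes at room temperature. Wash twice for 5 minutes.
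4. Give both Sytox Green at 1:500 for 10 minutes, wash twice more, and mount.
5. Before acquiring membrane frames, illuminate through the waveguide until the background beside the tissue stops falling. CellMask binds the chip itself, as do DiI and DiO. The tissue signal that remains generally holds for over five minutes, probably because dye closest to the surface bleaches first.
6. Confirm that bare waveguide around the actin section is free of spots and that the label traces the brush borders.
7. Acquire and reconstruct each series, then match regions by their nuclei.

The paired images allow comparison of tubule architecture, but cannot establish fine colocalization. Evidence for the artifact is limited and qualitative, its mechanism is unknown, and neither blocking nor reversing the staining order is a proven cure. To verify it on your instrument, image phalloidin with and without CellMask at identical settings.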